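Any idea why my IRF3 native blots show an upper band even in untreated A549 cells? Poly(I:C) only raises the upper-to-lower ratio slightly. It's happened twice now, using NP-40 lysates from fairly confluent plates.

My best bet is a nonspecific band or poorly resolved monomer, with weak stimulation on top. Make sure you transfect the poly(I:C), around 1 µg/ml for 3 to 6 hours, since A549 cells respond poorly to it in the medium.

For clean separation, use a 7.5% gel with 1% deoxycholate in the cathode buffer, pre-run for 30 minutes, and run fresh, well-cleared lysate cold, with phosphatase inhibitors.

The quickest check is to blot your lysates for phospho-Ser386 IRF3. Signal only after treatment points to the gel or antibody, which IRF3 knockdown will distinguish. None in either suggests failed stimulation. Signal in untreated cells suggests real activation, so test for mycoplasma and repeat with a fresh vial at 70 to 80% confluence.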